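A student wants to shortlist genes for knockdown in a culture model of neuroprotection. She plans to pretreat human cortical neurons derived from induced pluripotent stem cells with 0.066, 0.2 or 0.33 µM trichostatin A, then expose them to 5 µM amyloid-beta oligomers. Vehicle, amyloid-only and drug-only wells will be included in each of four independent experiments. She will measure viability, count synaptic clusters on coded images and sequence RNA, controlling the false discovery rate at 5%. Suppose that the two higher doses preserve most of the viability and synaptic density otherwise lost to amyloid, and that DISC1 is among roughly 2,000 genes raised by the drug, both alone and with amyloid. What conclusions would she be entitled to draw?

Let's separate what the drug does from how it does it. Trichostatin A could raise viability or synaptic counts regardless of amyloid, but the drug-only wells let us check that. A baseline boost would have to approach the size of the rescue to explain it, which is unlikely for survival in healthy, nondividing neurons.

We might also wonder whether reprogramming has distorted how DISC1 responds to a chromatin drug. However, differentiation establishes neuronal chromatin, the gene does respond here, and the knockdowns will use this same model. Any difference from aged brain limits extrapolation without undermining her shortlist.

Then we ask how much DISC1 stands out. Histone deacetylase inhibition changes transcription broadly, and DISC1 is one of roughly 2,000 induced genes. Controlling false discoveries supports those expression changes but doesn't tell us which ones protect.

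She can conclude that 0.2 and 0.33 µM trichostatin A protect these cultures against this amyloid challenge, and that the drug raises DISC1 RNA with or without amyloid. DISC1 is a legitimate candidate, though these results neither favour it over the others nor show that it mediates protection. We would next test whether knocking it down weakens the rescue, including knockdown-only wells to reveal baseline damage.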